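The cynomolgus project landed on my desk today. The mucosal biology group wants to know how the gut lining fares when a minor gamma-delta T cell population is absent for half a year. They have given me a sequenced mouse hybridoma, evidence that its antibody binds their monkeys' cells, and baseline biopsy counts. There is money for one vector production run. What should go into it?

Anti-drug antibody (ADA) responses to vectored antibodies tend to track somatic mutation, and the notorious failures involve heavily mutated HIV antibodies. Mouse origin alone therefore doesn't justify risking affinity through grafting or disturbing gut lymphocytes with immunosuppressants.

I'll keep our variable domains and attach macaque constant regions, using tagged IgG1 with the half-life-extending LS substitutions. I'll use a CMV enhancer/chicken beta-actin promoter, a furin-P2A linker, and three miR-142 target sites in the 3′ untranslated region. Once expression and binding to every allotype check out, a few AAV9-seronegative monkeys will receive 3 × 10^12 genome copies/kg of AAV9 over six muscle sites, with no immunosuppression.

Months of depletion are plausible, though probably less complete in gut than in blood. Staining biopsies for the tag will expose cells that are merely coated. I'll tolerate a small ADA bump and redesign if it grows alongside crashing antibody levels and returning cells. Support comes from just one antibody in rhesus, so these first animals must establish durability in cynomolgus.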